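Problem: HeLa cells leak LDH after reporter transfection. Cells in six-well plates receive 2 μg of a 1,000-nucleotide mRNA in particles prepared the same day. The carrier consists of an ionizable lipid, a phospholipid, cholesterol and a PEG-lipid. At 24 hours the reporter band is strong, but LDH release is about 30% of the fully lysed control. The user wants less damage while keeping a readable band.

Remedy: Titrate the dose downward as usual. When the carrier is an amphipathic peptide such as WRAP5, storing the assembled particles at 4 °C for a month or more can reduce damage, possibly because less peptide remains free. This carrier contains only lipids, so that reason for ageing a batch does not apply. Follow its normal storage instructions and test 0.25, 0.5, 1 and 2 μg on one plate, including untreated, buffer-only and fully lysed wells. Choose the lowest dose that gives a clear band, and confirm that its LDH release is near background.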